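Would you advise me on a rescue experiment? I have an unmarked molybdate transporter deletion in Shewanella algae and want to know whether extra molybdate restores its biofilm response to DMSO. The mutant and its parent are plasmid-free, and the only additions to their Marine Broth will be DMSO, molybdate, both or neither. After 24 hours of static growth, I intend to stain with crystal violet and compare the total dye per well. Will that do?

Yes. Totals mislead in static Shewanella algae assays when an empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response. Your rescue is chemical, with no plasmid, selective antibiotic or inducer in any well, so that cause is absent.

Stain with 0.2% crystal violet, dissolve each whole well in 30% acetic acid and read OD590. Calculate each strain's blank-corrected fold response to DMSO, with and without molybdate. Score it as rescue if molybdate brings a reduced mutant response back toward the parent's.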